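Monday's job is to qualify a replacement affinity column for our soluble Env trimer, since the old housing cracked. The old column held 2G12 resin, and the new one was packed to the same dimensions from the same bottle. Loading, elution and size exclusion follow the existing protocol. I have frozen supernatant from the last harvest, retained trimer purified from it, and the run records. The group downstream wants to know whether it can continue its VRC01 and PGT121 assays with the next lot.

My first question is whether this replacement changes which molecules we collect. With an antigen as heavily glycosylated as Env, a different column antibody can favor different glycoforms and alter binding far from its own footprint, even though every particle looks native. Had we moved to PGT145, I would be watching for lower VRC01 and PGT121 binding and would split a harvest across columns to find out.

Here the antibody is still 2G12, from the same bottle and under the same conditions. Whatever preference it has was already present in our old lots. I have no reason to survey other resins or order site-specific glycan analysis, so the normal qualification will do.

1. I will inspect the bed for channels, check flow and pressure, and run a blank elution before equilibrating it.

2. I will load the usual volume of thawed supernatant at the usual rate, saving the flow-through and washes in case the yield is low.

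3. I will elute, exchange the buffer promptly and run size exclusion as written, pooling the same fraction window as before.

4. I will compare the yield and trace with the records, then check purity and assembly on denaturing and native gels beside the retained trimer.

5. I will run our standard VRC01 and PGT121 binding curves in replicate, using equal amounts of new and retained material on the same day.

6. I will judge the results against our established release limits and record the column replacement on the lot sheet.

If something fails, I will look first at packing, resin condition, sample handling and the concentration measurement. If everything passes, I will release the lot and tell the downstream group to carry on with its current assays.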